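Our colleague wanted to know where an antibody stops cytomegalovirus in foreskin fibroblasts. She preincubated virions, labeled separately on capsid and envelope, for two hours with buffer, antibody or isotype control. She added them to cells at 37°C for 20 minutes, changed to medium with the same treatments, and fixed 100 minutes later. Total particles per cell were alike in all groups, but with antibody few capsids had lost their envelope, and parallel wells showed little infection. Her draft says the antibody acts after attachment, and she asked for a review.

A hasty review would send this back on the grounds that equal binding cannot rule out an attachment effect, and here that would be a mistake. The objection applies when virus is bound on ice. Cold counts may reflect mostly heparan sulfate tethering, so an inhibitor can leave them untouched while roughly halving the particles held at physiological temperature. That concern rests on limited evidence, but it is reason enough to require warm binding before naming the step.

Her virus met the cells at 37°C, where firm receptor binding could occur, and she scored penetration separately. The ordinary reading therefore holds, and she can finish the analysis with the images she has.

1. Confirm that the isotype control resembles buffer, so that the effect can be attributed to the antibody's specific binding.
2. Count all particles per cell, whether on the surface or inside. Divide the antibody value by the control value to get A. Her similar totals put it near one.
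3. In each group, divide the number of capsids without envelope signal by the total number of capsids. Divide the antibody fraction by the control fraction to get P, which will be low.
4. Multiply A by P to estimate relative capsid delivery, and compare that with relative infection in the parallel wells. If infection is much lower, she should say that part of the block remains unexplained.
5. Report both ratios with their variation across replicates, and state the temperature and cell type, since the balance of effects can differ in other cells.

If she later wants further support, she can add antibody after cold binding, warm the cells, and see whether a brief polyethylene glycol pulse restores infection without boosting controls. Rescue would implicate fusion or the uptake preceding it. Her present claim does not depend on that experiment. The draft can stand: in these fibroblasts, the antibody spares attachment and impairs penetration.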